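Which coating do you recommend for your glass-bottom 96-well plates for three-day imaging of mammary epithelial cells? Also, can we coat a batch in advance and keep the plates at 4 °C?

Collagen I is my first choice for MCF10A and similar mammary epithelial cells, as it is inexpensive and keeps them attached and well spread on glass for three days.

Dilute rat tail collagen I to about 50 µg/mL in sterile 20 mM acetic acid, add 50 to 100 µL per well, and leave for an hour at room temperature. Aspirate and rinse two or three times with PBS to remove the acid. If cells still lift or clump, try fibronectin at 5 to 10 µg/mL in PBS for an hour, without letting it dry. I'd skip poly-lysine alone, since it provides no integrin ligands.

Yes, you can coat ahead. Leave 100 µL of sterile PBS in each rinsed well, seal with Parafilm and keep at 4 °C, ideally for no more than one to two weeks. Collagen plates can also be rinsed with sterile water, dried in the hood and stored sealed in the fridge for about a month. Use the same method throughout a study.

Warm the plate before seeding, then start with around 1,500 to 3,000 cells per well, the day before imaging, so they don't become confluent too early. Letting them settle for 20 minutes at room temperature gives a more even spread, and filling the outer wells with PBS limits evaporation during the movie.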